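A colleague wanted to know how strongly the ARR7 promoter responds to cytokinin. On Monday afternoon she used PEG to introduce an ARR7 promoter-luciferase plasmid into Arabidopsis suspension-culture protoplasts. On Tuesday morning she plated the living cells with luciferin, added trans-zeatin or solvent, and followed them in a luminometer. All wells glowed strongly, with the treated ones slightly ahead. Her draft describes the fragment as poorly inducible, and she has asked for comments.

The natural first move is to divide each trace by its starting value, but that cannot rescue this experiment. The plasmid was expressed all night, and accumulated luciferase probably hides the new synthesis. With background B and hormone-dependent signal S, induction is 1 + S/B. A large B holds that near one however the traces are scaled.

She should repeat the assay within one day:

1. Finish the transfection washes in the morning and keep the cells at about 25°C.
2. Six hours later, split them into at least four mock and four treatment wells, add 200 µM D-luciferin, and read every 5 minutes.
3. At seven hours, add 1 µM trans-zeatin or solvent and resume immediately, for up to 10 hours.
4. Confirm that the baselines agreed, then report the ratio and difference of the treated and mock curve areas.

Six hours comes from one culture, so she should also try 4 and 8 against overnight. If endogenous ARR7 rises by qPCR in overnight cells, they still sense the hormone. The verdict on her fragment should wait.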